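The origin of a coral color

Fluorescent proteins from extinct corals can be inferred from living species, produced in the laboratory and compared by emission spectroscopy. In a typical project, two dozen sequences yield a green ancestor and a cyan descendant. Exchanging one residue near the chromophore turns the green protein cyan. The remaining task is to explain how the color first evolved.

Residues acquired independently can look jointly inherited when relatives lacking them are missing from an alignment. The exchanged residue may thus postdate the first cyan protein, even if both ancestral colors are correct.

To find out, fill in each lineage with all available sequences, especially early offshoots, and include close outgroups. Repeat the phylogeny and reconstruction, checking whether a single origin persists on that branch as sequences accumulate. Then measure the updated candidates in the updated green ancestor. Without these checks, the exchange demonstrates only that the residue is sufficient to change the color.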